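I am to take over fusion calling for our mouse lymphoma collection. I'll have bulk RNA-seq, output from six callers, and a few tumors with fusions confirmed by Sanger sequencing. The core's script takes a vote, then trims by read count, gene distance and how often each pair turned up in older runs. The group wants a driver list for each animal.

Winning the vote won't protect a real fusion if older runs make it look common. That's known from one pair in a synthetic control, so I can't assume a rate for mice. I need known pathogenic pairs to skip trimming whenever at least two callers agree.

That still leaves unlisted drivers exposed. I'll run my confirmed tumors untrimmed, trimmed, and trimmed with the exemption, then check each casualty's frequency, spacing and reads to find the responsible rule. Whatever turns up, the exemption goes into the script.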